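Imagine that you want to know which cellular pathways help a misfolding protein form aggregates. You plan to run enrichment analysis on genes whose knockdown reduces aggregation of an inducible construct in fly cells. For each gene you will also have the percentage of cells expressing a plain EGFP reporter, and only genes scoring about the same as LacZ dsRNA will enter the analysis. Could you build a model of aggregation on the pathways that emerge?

Your pathways will inherit whatever that entry rule lets through. LacZ dsRNA can itself lower inducible EGFP in cultured fly cells. When it does, a knockdown that matches it is also making less protein, and less protein can mean fewer aggregates. You could end up modelling transgene expression.

So before computing enrichment, plate four conditions together: no treatment, buffer, LacZ, and an unrelated dsRNA prepared identically and free of predicted off-targets. Use the screen's dose and induce them alike. Measure both the fraction positive and brightness per cell, on three independent occasions.

Do both dsRNAs agree closely with untreated cells? Then your entry rule stands. Are both down by a similar amount? Try a smaller dose and keep the baseline dose-matched, because rescaling to untreated cells could cost you real hits. If buffer is down too, look at handling.

Is LacZ alone down? Then change controls, a remedy people have used, although its benefit hasn't been shown head to head. Retest your retained genes against the unrelated dsRNA for both expression and aggregation, and run the enrichment on those that pass.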